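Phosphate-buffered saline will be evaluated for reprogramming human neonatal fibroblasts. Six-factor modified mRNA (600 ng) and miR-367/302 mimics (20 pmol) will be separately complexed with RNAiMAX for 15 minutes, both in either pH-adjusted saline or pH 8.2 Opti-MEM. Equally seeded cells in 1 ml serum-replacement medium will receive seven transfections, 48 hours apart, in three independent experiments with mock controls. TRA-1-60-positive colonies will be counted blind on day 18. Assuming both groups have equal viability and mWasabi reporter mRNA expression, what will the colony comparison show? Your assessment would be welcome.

Equal viability and mWasabi expression indicate that both buffers deliver comparable mRNA with comparable toxicity. The reporter does not track the microRNA mimics, so could saline deliver those less well? It would have to impair them substantially while sparing mRNA. That is unlikely, because RNAiMAX is designed for short duplexes, and long mRNA is the more demanding cargo. The mimics are also supplied at a generous level, about 20 nM, seven times over, so modest differences in uptake should matter little. Once added, both sets of complexes sit in the same medium. The two buffers should therefore give similar numbers of TRA-1-60-positive colonies on day 18, within experimental variation, with essentially none in the mock controls.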